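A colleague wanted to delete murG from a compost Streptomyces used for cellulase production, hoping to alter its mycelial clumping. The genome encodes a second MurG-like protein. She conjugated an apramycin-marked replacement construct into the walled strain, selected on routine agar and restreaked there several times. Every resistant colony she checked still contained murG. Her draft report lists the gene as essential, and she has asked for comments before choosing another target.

Repeat the selection on high-sucrose L-phase medium (LPMA), and keep the cells there until the deletion is confirmed. Her plates show only that no mutant became established on routine agar. In Kitasatospora viridifaciens, murG deletions can be unrecoverable on ordinary medium yet grow normally on it after recovery on LPMA. That evidence is qualitative and limited to one gene in one species, so she must test whether it extends to her isolate.

The medium consists of 20% sucrose, 0.75% agar, 0.01% magnesium sulfate heptahydrate, and glucose, peptone and yeast extract at 0.5% each. It receives 5% horse serum and 25 mM magnesium chloride after autoclaving.

As starting conditions, she should plate the mating on LPMA at 30°C and overlay roughly 20 hours later with 50 µg/mL apramycin, plus nalidixic acid for donor removal. Should mating suffer, she can do it on standard agar and move the cells across for selection. She should allow one week and discard nothing before two. A matching selection on routine agar, ideally with a known dispensable target too, will distinguish a medium effect from poor delivery.

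All restreaking and screening for marker-resistant, backbone-sensitive colonies also belong on LPMA, since the second crossover is what removes murG. Candidates need sensitive PCR, as their multiple chromosomes can conceal an intact copy.

She should then shift confirmed mutants promptly onto maltose-yeast extract medium, because lingering under osmotic stress can select variants that grow without walls. After about seven days, she should check for hyphae and compare independent mutants with the parent, remembering that suppressors are possible. Low doses of penicillin and ampicillin, with a tetracycline control, may expose a wall defect that appearance misses.

Her second protein may not be a functional substitute, in which case no walled mutant should be expected. For now, the report should say that deletions were not recovered on routine agar.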